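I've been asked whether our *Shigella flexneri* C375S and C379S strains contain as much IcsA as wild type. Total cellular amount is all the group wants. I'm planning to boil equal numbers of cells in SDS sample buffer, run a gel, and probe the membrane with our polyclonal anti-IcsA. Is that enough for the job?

These substitutions do cause trouble when the question is export: fixed, intact cells lose staining with at least one polyclonal despite having IcsA outside. That is when I'd want protease digestion and a shedding check. But I'm only being asked about amount, and the antibody that misses them on cells detects them normally on denaturing blots.

So I'll harvest at matched growth stages, use a dilution series to stay in the linear range, and normalize to total protein across independent cultures. An ordinary Western is what I'll run.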